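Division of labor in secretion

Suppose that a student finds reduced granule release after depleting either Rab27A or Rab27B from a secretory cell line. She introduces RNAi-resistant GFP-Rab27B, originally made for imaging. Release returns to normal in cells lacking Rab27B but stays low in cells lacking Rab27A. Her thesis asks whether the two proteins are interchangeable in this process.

Repeat a failed cross-rescue with untagged protein before concluding that paralogs have different functions. A tag can reduce activity or obstruct binding partners, and the two knockdowns need not make equal demands on what remains. GFP-Rab27B could therefore pass its own rescue test completely while failing at a task that native Rab27B performs.

The student should express RNAi-resistant, untagged Rab27A or Rab27B in each knockdown, marking cells with free GFP from the same vector. Empty vector and the original fusion belong in the same experiment. She should compare protein levels by immunoblot and judge release against both unrescued and undepleted cells.

If untagged Rab27B corrects Rab27A depletion, it can substitute at that expression level. If it is adequately expressed and corrects only its own depletion, while Rab27A restores the Rab27A knockdown, she has evidence of specialization. Each conclusion covers one direction and one readout.

Fusions often behave like their native counterparts, and the evidence for this error is too limited to give its frequency. Until she checks, her thesis should describe substitution by native Rab27B as untested.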